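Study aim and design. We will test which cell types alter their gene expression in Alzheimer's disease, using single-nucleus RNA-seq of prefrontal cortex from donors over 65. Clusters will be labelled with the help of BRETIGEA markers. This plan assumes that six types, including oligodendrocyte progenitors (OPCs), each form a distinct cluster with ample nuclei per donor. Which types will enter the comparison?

Cell types to be analysed. OPC scores are unreliable when estimated from bulk aged cortex, where BRETIGEA's OPC markers hardly correlate across samples. This study identifies nuclei individually, and recognising a distinct, well-sampled cluster does not depend on those bulk correlations. There is therefore no reason to exclude it.

Procedure. We will sum counts by donor within each cluster and compare cases with controls, adjusting for the usual donor and technical variables. All six types, including OPCs, will be analysed.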